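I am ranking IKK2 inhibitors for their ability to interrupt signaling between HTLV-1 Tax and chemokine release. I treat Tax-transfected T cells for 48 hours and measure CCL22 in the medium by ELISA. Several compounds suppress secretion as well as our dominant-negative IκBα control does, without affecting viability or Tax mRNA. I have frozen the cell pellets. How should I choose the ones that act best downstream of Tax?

Run a quantitative Tax western on those pellets before ranking anything. Shutting off NF-κB can destabilize Tax while sparing its transcript, so your compounds and your genetic control might all suppress secretion by removing the stimulus. Published experience is inconsistent, making your own blot essential.

If Tax is depleted, build a curve of secretion versus Tax protein in untreated cells, using decreasing plasmid topped up with empty vector. Score each compound as (observed fold induction − 1) / (fold induction expected at matching Tax − 1). Favor scores far below one, and leave compounds unranked where expected secretion approaches baseline.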